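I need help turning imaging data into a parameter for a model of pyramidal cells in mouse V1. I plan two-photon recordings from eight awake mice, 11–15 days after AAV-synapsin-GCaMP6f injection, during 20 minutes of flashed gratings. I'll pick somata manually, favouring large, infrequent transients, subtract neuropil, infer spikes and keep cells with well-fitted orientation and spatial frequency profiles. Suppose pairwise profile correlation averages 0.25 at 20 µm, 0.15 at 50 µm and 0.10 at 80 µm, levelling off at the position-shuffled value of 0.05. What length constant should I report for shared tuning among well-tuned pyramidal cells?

Report a length constant of about 43 µm. Subtracting the shuffled baseline leaves correlations of 0.20, 0.10 and 0.05. The excess halves every 30 µm, so the exponential constant is 30/ln 2. For your model, use r(d) ≈ 0.05 + 0.20 × exp[−(d − 20)/43], with d in micrometres, for separations of about 20 µm and above.

The synapsin promoter also labels interneurons, which can pool local activity, so could they be creating the clustering? They would have to make up a substantial share of your retained pairs. They are only roughly 15–20% of cortical neurons to begin with, and your selection works against them twice. Favouring large, infrequent transients excludes most fast-firing cells, and requiring well-fitted tuning removes many broadly tuned ones. The few that remain are very unlikely to generate a fivefold elevation over baseline at short range or shift the decay appreciably.

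Describe the value as applying to well-tuned, putative pyramidal cells, and obtain its confidence interval by bootstrapping over the eight mice, since pairs share cells.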